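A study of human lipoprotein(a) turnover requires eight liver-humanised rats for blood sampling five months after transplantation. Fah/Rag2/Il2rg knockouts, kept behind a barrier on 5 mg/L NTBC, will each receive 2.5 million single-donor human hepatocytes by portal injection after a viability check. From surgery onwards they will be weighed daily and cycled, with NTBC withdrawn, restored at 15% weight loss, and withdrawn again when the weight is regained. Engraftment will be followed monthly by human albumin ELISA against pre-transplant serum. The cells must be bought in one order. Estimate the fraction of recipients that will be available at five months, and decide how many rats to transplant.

Losses from portal injection and infection might leave 70 to 80% of recipients alive, which would suggest transplanting twelve. The barrier limits infection, the Rag2 and Il2rg knockouts remove lymphocyte-mediated rejection, and the viability check will catch a bad thaw. But you could have good cells, clean surgery and human albumin in the first bleed, and still lose most of the cohort to the cycling itself.

Complete withdrawal with rescue at 15% weight loss is a mouse-style regimen, and it assumes that weight falls while the injury is still reversible. Fah-deficient rats can develop severe acute liver damage, and they scar readily with repeated injury. Growth or ascites can also mask wasting, so daily weighing may faithfully record a signal that comes too late. The graft offers little early protection, since 2.5 million cells amount to around one percent or less of a rat's hepatocytes, and only some will engraft. Each animal therefore faces several withdrawals while depending on its own failing liver, and a monthly ELISA gives no warning of that.

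Those losses compound. If 90% survive surgery and each of six cycles kills a quarter, only about 16% remain. These figures are illustrative, but I would budget on fewer than a quarter being available as written, possibly none. Extra rats are poor insurance against that, especially with a single cell order.

Before buying, I would take about six untransplanted knockouts through three gentler cycles, dropping NTBC to a low maintenance dose, perhaps 0.2 mg/L initially, and restoring the full dose after a fixed short interval or at the first sustained weight loss. Liver enzymes should rise and recover, since the graft needs some host injury to expand. If at least five tolerate this, adopt it. If more die, raise the low dose, and if there is no injury, lower it, retesting before ordering.

With a tolerable regimen, my planning estimate is that 40 to 50% will be alive and usefully engrafted at five months. Transplant twenty, ordering enough for 50 million viable cells after thawing.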